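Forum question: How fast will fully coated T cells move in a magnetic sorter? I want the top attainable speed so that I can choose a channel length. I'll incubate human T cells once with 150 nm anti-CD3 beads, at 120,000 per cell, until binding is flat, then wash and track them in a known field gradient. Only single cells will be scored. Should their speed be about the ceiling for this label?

Best answer: Clumps would ordinarily distort a speed measurement, but scoring single cells takes care of that.

Look at what "fully coated" rests on, which is a large nominal excess added in one go. An excess on paper can be a shortage in practice if only a small part of the material reacts readily. Once that part is consumed, nothing much happens, whether or not space remains.

Something of the kind possibly occurs with these beads, whose antibody coats may be uneven. Magnetic force scales with bead number, while drag changes little, so your cells could travel at only about half the attainable speed. You would design a longer channel than necessary.

One incubation can flatten at roughly half of capacity with 95% or so of the beads unattached, and the way past it is to bring in fresh ones. For each round, use a million cells in 100 µL of cold PBS/BSA with your stated dose, for 30 minutes at 4°C. Pellet at 300 × g for 10 minutes and throw away the old suspension. Start with three rounds, check that a fourth adds no further iron per cell, and take your design speed from those cells.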